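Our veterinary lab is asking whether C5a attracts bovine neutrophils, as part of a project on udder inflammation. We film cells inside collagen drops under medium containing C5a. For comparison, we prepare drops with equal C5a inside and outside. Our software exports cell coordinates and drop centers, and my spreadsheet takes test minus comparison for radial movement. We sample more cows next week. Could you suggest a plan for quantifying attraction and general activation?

Add two kinds of drop for every cow: one without C5a, and one with C5a only in the gel. Judge direction against these, because your comparison drops may still contain a gradient. If collagen holds some C5a, the free concentration is higher outside, and your spreadsheet would subtract part of the attraction itself.

Using the same frame interval and time window throughout, compute v = mean[r(t+Δt) − r(t)]/Δt, where r is distance from the drop center. The C5a-free value should be near zero. Attraction is the test v minus the C5a-free v, with a confidence interval across cows. Gel-only drops should give negative v, showing that direction follows C5a, although the magnitude may differ.

For activation, take mean speed in the equal-concentration drops minus mean speed without C5a.

Also report v for the equal-concentration drops. Outward drift in such controls has only thin support, from other attractants, and its cause is unproven. If yours show none, your subtraction is fine. If they drift outward, treat the spreadsheet result as conservative, and do not read zero as absence of attraction.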